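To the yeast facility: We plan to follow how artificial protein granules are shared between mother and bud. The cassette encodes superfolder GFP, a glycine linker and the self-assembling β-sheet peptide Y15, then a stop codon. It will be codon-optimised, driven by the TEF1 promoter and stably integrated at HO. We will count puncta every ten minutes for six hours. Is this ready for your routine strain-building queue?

Plasmid loss is the usual concern in an inheritance experiment, but stable integration takes care of that. We paused instead at the reading frame, where the short element that does the work is the last thing in the chain.

A peptide that small has few residues far from its edges, so it can't be assumed to behave alike in every position. If its position weakens it, the attached protein may still fold and glow, and nothing announces the fault.

Your granules depend on Y15, while the GFP will pass our fluorescence screen either way. You could receive a bright strain with too few puncta to follow, and decide that yeast clears these assemblies.

In mammalian cells, superfolder GFP ending in Y15 assembles weakly, yet does well with the tag at the front or with an HA epitope after it. The evidence is narrow and the reason unknown, so in yeast this is only a suspicion. Keep your fluorophore, since its weak dimerization probably helps make puncta visible, whereas a strict monomer can cluster and still look diffuse.

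Before we start, please redraw the main cassette as start, Y15, short glycine linker, GFP, stop, keeping all fifteen tag residues. We suggest building your original and GFP–linker–Y15–HA beside it, with untagged GFP as a baseline. At matched expression, we will compare puncta and fluorescence anisotropy, which falls when fluorophores pack together. If the effect carries over, the original should assemble least of the three, and your movies should use the N-terminal version.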